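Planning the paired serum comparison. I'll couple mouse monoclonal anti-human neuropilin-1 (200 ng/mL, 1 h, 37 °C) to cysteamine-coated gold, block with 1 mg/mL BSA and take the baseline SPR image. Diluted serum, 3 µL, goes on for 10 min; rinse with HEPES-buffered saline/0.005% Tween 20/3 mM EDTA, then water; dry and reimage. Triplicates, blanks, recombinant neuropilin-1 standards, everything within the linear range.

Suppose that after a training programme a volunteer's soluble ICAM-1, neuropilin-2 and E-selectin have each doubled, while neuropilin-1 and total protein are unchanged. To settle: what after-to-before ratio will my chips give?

Your chip reports whatever mass remains after rinsing and drying, so the question is whether any of the doubled proteins stays behind. Neuropilin-2 is the plausible candidate, since it shares its domain layout with neuropilin-1 and would be indistinguishable once captured. However, the two are only about 45% identical, so a monoclonal's epitope is unlikely to be conserved well enough for tight binding. To raise your ratio to 1.2, neuropilin-2 would have to supply a fifth of the original signal. That would take substantial cross-reactivity or a large excess over neuropilin-1, and nothing here suggests either.

ICAM-1 and E-selectin are unrelated to neuropilin-1 and would have to stick nonspecifically. They circulate at roughly tens to hundreds of ng/mL against about 70 mg/mL total protein, so doubling them should make no detectable difference to adsorption on a blocked, detergent-rinsed surface. The remaining serum background should be similar in both samples.

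Expect an after-to-before ratio of about 1.0, within your replicate scatter. The chips should follow the unchanged neuropilin-1 despite the rise in the other three proteins.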